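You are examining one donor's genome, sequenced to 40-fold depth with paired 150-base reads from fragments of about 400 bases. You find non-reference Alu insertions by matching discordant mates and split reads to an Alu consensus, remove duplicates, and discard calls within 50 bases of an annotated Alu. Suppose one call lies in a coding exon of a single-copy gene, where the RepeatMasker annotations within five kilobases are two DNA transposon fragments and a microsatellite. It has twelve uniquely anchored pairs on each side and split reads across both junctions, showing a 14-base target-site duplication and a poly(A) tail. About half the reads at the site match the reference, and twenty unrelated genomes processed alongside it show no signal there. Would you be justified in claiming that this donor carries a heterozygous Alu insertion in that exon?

Alu sequence is so abundant that misplaced reads are my main concern. A reference copy beside the site could generate false discordant pairs, and the 50-base filter would not exclude one sitting a few hundred bases away, within reach of these fragments. Here, though, there is no annotated Alu within five kilobases. The DNA transposon fragments are unrelated to Alu, and although a microsatellite might mimic a poly(A) tract, it could not supply Alu sequence at two junctions. Unique anchors in a single-copy gene also leave little room for the reads to belong to a paralogue.

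Could library preparation have made the junctions? Ligation and amplification can join unrelated fragments, but such chimeras have scattered breakpoints. With duplicates removed, I have twelve independent pairs on each side converging on one position. The split reads also show a 14-base target-site duplication and a poly(A) tail, which are what insertion by the LINE-1 machinery leaves behind. Accidental joins would hardly reproduce both. A systematic alignment or reference error should recur in other samples, yet twenty genomes processed alongside this one show nothing.

The genotype needs its own support. At 40-fold depth, each chromosome contributes about 20-fold coverage, or roughly one 400-base fragment starting every fifteen bases. A usable anchoring window of around two hundred bases should therefore yield about a dozen pairs per side, as it does. Together with about half the reads matching the reference, that fits one altered allele. Trace contamination or low-level mosaicism would give much weaker support, while a homozygous insertion would leave almost no reference reads spanning the site.

These reads may not resolve the whole interior of the element, and they do not tell me what happens to the transcript or the donor's health, but the claim depends on neither. PCR across the site would add little for this purpose. I am highly confident in the call, and I would report a heterozygous Alu insertion in that exon on the evidence as it stands.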